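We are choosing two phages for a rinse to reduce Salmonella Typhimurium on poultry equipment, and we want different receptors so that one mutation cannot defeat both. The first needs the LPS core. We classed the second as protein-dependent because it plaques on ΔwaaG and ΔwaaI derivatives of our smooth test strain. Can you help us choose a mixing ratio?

Check the pairing before the ratio, because both phages might need the same sugar. Your deletions also eliminate O-antigen, possibly opening a protein route that smooth target cells keep covered.

Plate each phage on ΔwaaB, which lacks the core's branch galactose, after verifying that its O-antigen ladder is intact. Measure adsorption on all strains, even susceptible ones, as 1 − (supernatant titre / cell-free control titre).

If both phages fail on ΔwaaB and complementation rescues them, replace one. If the second still infects, it can do without that galactose, although other core requirements remain possible.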